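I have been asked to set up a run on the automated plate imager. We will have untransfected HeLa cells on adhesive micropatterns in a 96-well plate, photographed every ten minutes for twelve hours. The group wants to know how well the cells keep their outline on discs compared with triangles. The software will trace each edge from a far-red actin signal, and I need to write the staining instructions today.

My first thought is SiR-actin with verapamil, but that could deform the edges I am tracing. SiR-actin stabilises filaments, and even 100 nM for six hours can give HeLa cells blebs and aggregates. With verapamil, blebs can appear within an hour. I will order the weaker-binding SiR-XActin instead and add 0.5–1 µM about two hours ahead, without verapamil. It washes out quickly, so it stays in the wells. The evidence comes from its developers, so I will first compare stained and solvent-only wells in transmitted light for all fourteen hours.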